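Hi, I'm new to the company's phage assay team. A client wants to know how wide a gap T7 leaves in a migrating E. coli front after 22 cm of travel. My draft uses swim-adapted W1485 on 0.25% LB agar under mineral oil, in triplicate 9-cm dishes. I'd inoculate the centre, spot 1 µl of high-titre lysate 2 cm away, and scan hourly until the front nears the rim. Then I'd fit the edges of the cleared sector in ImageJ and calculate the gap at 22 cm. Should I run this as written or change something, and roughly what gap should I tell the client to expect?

A 9-cm dish inoculated centrally allows at most 4.5 cm of travel, of which only 2.5 cm follows contact with phage. The requested distance lies 20 cm beyond contact, an eightfold extrapolation. Triplicates and hourly scans will define the early edges well, but cannot establish that they keep their direction.

The basic conditions are suitable. Soft LB agar supports chemotactic migration, oil limits drying, and a swim-adapted strain reduces acceleration through selection during the run. Variation in the lysate spot mainly affects the initial notch.

The important assumption is that a cleared sector keeps its angle. If so, a 1-cm gap at 4 cm becomes more than 5 cm at 22 cm. However, T7 diffuses far too slowly to follow the front unaided. It must be carried by infected cells, which lyse quickly, so a lasting gap requires continued infection at the advancing edges. Meanwhile, the gap holds unconsumed nutrients and attractants, drawing healthy cells in from both flanks. If these get ahead of the phage, the front can rejoin and leave an enclosed clearing behind. An early wedge could therefore be the beginning of a shape that later narrows and closes.

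Resistant mutants also have more opportunity to appear over a long run. Some swim poorly, so they may not dominate, but any that enter the gap would further undermine the extrapolation. Neither process need be apparent within 2.5 cm, and a different curve fit cannot recover behaviour that has not yet begun.

Change the vessel: run triplicates in trays about 30 cm long and 20 cm wide, keeping the agar, oil and 2-cm spot spacing, and measure the gap directly at 22 cm. Tell the client that the provisional forecast is little or no remaining gap, under about 1 cm. Confidence in closure is only modest, but confidence that small dishes cannot settle the question is high.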